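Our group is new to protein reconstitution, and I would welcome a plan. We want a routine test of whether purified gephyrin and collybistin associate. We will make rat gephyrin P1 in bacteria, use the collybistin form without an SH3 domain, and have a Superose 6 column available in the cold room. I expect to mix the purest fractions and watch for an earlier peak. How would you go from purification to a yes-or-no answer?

An earlier peak appears when two proteins stay together during their passage through the column. Weak partners can separate on the way, so the trace reports only on assemblies that last. Whether you get one here depends heavily on the gephyrin fractions you choose. The purest-looking ones are trimers, which show no complex in plain buffer. The higher oligomers running ahead of them, which most people would throw away, do form it.

Start by making two pools from a single gephyrin preparation, one at an apparent 1.2 MDa or so and one at about 315 kDa. Keep them apart.

Next, set up four mixtures, testing each pool with and without lipid. Every tube needs 1.5 nmol of gephyrin and 1.5 nmol of collybistin in 90 µL. The lipid tubes also receive 1.5 nmol of Folch fraction I, a brain extract, in dodecyl maltoside (DDM) micelles. Don't substitute detergent alone, which does nothing for assembly.

Prepare each gephyrin pool alone and collybistin alone in both conditions. Folch changes collybistin's elution by itself, and you could otherwise mistake that shift for binding.

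Give everything half an hour on ice, then run it at 4°C, adding 0.01% DDM to the running buffer for the lipid series. Collect the void and check on a gel that it contains both proteins. Don't calculate a mass or subunit ratio from that elution position.

You should see no complex from trimers alone with collybistin, similar amounts from trimers with lipid and higher oligomers without it, and the most from higher oligomers with lipid.

Finally, read the controls before giving your answer. If a lone protein produces a similar void peak, solve that aggregation problem first. Should your trimers assemble without help, carry on with them. If both proteins reach the void only with higher oligomers or lipid, answer yes and make the combination your routine condition.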